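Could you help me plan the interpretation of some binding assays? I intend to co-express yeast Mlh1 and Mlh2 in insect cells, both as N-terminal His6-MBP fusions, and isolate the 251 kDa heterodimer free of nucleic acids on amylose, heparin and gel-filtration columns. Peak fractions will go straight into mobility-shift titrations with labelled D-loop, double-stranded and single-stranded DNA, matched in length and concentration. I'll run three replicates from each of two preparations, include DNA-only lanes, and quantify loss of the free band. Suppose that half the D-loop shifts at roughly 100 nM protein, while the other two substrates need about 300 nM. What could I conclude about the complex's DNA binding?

Starting with the protein, both subunits carry the same tag, and an Mlh1 homodimer would be too close in size to resolve by gel filtration. However, Mlh1 favours heterodimer formation, so roughly equal subunit bands on SDS-PAGE would make substantial contamination unlikely.

The MBP tags remain attached near the N-terminal DNA-binding regions and could alter affinity. To create your preference, though, they would have to affect the substrates differently by threefold. The same protein meets all three, and simple obstruction is unlikely to favour the bulkier, branched DNA. Cleaving the tags would matter mainly if you wanted native affinities.

On the gel, bound DNA may smear or stay in the well, but measuring free-band loss counts both. Complexes that dissociate early can be scored as free, so the midpoints are apparent affinities.

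You could conclude that the tagged Mlh1–Mlh2 complex binds all three DNAs, with a modest, roughly threefold preference for the D-loop under these conditions. Report half-maximal binding at about 100 versus 300 nM. This supports a preference for branched DNA, without establishing which feature of the D-loop is recognised.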